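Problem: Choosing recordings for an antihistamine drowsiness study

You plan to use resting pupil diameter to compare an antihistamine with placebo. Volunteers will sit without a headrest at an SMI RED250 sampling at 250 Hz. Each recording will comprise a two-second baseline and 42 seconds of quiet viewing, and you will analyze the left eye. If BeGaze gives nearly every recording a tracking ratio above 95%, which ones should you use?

Count the left eye's valid raw samples in every recording and baseline before interpolating. Valid means a positive diameter without a blink label. Divide by 10,500 and 500 respectively, and note the longest blink.

Many head-free RED250 recordings pass BeGaze's ratio despite long gaps, because those gaps are labeled as blinks and go uncounted. Even near 100%, about a third of one eye's signal can be absent.

If only brief blinks are missing, screen and clean normally. If you see large deficits or multi-second blinks, a workable response is to follow an 80% ratio screen by dropping recordings with blinks over 5,000 ms. Watch for accumulated shorter gaps too. Require at least 200 valid baseline samples and no baseline blink over 500 ms. Cut zeros and blinks, padding blinks by 100 ms each way, and report usable seconds and exclusions per rule.

*"Does anybody know why it calls such long gaps blinks?"*

Not for certain. The detector probably has no upper limit on blink length. The count works regardless, so choose your recordings from it.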